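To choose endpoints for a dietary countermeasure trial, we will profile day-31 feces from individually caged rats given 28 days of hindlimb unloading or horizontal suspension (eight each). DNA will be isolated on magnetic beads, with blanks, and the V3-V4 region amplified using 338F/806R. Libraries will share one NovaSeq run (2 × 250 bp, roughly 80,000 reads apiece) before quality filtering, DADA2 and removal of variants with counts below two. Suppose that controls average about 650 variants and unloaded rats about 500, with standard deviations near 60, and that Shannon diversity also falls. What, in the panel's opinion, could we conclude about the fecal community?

Following the DNA from pellet to count, the first place you could lose bacteria is extraction and amplification. Tough cells may lyse poorly, and the primers favour some taxa. Both groups pass through the same steps, though, so these losses mainly define which community you can see and are unlikely to create a 23% gap. Feces supply enough DNA to swamp reagent contamination, which your blanks will check.

Next come filtering and merging. The amplicon is up to roughly 470 bases long, leaving only about 30 bases of overlap, so heavy trimming could discard longer variants. With a shared run and shared settings, that would need both poor merging and a group difference in those taxa. Recovering hundreds of variants per rat argues against serious failure, and your read-retention table will show it directly.

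At the final count, rare organisms could be missed for lack of reads. Even if only half survive processing, 40,000 reads would give a variant at 0.02% abundance about eight reads. You will miss some of the rarest, but losing 150 variants through depth alone would probably require severalfold fewer usable reads in the unloaded group. Nothing here suggests that, and subsampling to equal depth would confirm it. Shannon diversity also depends little on the rarest variants, so its fall argues against both a depth artefact and an effect of removing singletons.

You could conclude that unloading lowers the detectable richness and diversity of the fecal bacterial community relative to horizontal suspension. The difference is about 2.5 standard deviations, with a rough 95% interval of 85 to 215 variants, and individual caging makes each rat an independent unit. Richness and Shannon diversity are therefore reasonable trial endpoints, measured with the same pipeline. They would not, by themselves, show that the missing organisms are extinct, that bacterial load has fallen, or that the change harms the animal.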